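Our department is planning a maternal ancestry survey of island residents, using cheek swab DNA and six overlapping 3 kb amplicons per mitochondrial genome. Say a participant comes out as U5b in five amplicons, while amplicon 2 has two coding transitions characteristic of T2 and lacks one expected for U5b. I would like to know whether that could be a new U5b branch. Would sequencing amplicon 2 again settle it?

Five amplicons that agree with each other can all come from the wrong DNA. More often the lone dissenter is at fault, but when it is the only one matching the stock, it will reproduce just as a real new branch would. Repeating it alone therefore can't settle your question.

Score the conflicts against both lineages, leaving out private variants, and keep the smaller total. Ordinary coding transitions count 2 each, so if yours are ordinary, the three give 6 against U5b. Provided the total against T2 is larger, your score is 6, which strongly indicates an assembly from mixed sources, although sequencing artifacts can reach it too.

Look for marker disagreements in the raw reads where amplicon 2 meets its neighbors. Then sequence all of amplicon 2 afresh from stock, including its overlaps, and run a blank. Above all, retest from stock a stretch elsewhere that separates U5b from T2. Pursue a new branch only if both results hold. If that stretch no longer reads as U5b, redo the entire genome before assigning ancestry.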